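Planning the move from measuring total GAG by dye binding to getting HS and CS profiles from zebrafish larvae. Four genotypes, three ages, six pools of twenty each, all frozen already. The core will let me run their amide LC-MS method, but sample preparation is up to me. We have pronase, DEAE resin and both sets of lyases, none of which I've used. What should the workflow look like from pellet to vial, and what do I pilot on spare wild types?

I'd proteolyse, purify on DEAE, desalt, then split for digestion:

1. Homogenize and digest in 0.5 mL pronase (1 mg/mL, pH 7.5) overnight at 40 °C. Heat-inactivate, treat with Benzonase and magnesium, and spin.
2. Load onto 200 µL DEAE, wash with buffered 0.2 M NaCl, and elute with 1.5 M.
3. Desalt thoroughly on 3 kDa filters, dry and split.
4. Digest overnight in ammonium acetate with chondroitinase ABC (20 mU, pH 8, 37 °C) or heparinases (2 mIU each, pH 7, 1 mM calcium, 30 °C).
5. If the core uses BEH Amide, arrange to add EDTA to 2.5 mM in finished digests and standards, since free calcium may degrade that column's resolution.
6. Add internal standard, filter through 10 kDa regenerated cellulose (polyethersulfone can shed polymers), dry, and redissolve to the core's specification.

Pilot 10, 20 and 40 of your youngest larvae for sensitivity, including a blank, an intact GAG recovery spike and a double-enzyme check. Then balance genotypes and ages across batches.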